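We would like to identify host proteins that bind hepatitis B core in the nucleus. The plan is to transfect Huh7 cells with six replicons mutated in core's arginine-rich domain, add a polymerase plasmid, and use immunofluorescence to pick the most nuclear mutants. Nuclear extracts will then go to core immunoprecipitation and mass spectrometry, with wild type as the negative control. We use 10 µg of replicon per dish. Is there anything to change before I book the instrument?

I would fix the polymerase dose in a pilot and change the negative control.

In Huh7, supplying polymerase to these mutants is reported to tend to lower the proportion of cells with mainly nuclear core, with heavy doses weakening accumulation more than light ones. If you optimize for replication, you risk discarding good candidates and having less bait in your nuclear extracts.

First, pick an amount below 2 µg per dish, which is one-fifth of your replicon mass. You could use 1.5 µg. This is a practical starting point, and other ratios may serve equally well.

Second, set up four dishes containing coverslips. Two get 10 µg of a mutant already known to be nuclear, and two get 10 µg of wild type. Within each pair, add the polymerase plasmid to one and an equal mass of empty vector to the other.

Third, fix the coverslips at your intended harvest time and stain them with a single antibody. Have a colleague code them, then count the fraction of positive cells whose core is mainly nuclear.

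Fourth, blot whole-cell lysates for core. Bring unequal levels into line before you read anything into a change of location.

Fifth, keep the dose if neither construct loses nuclear share. If either does, cut it and retest. Screen all six mutants with and without the final dose, checking their expression as well, and reject none as cytoplasmic unless it also looks that way without added polymerase.

As for wild type, plenty of its core can be in the nucleus, most of all at early times or low expression. Subtracting its interactors as background could remove real partners. Treat it as a biological comparison, matched for dose, harvest time and antibody.

Use cells lacking core as your negative control, and book the instrument once the pilot has set your dose.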